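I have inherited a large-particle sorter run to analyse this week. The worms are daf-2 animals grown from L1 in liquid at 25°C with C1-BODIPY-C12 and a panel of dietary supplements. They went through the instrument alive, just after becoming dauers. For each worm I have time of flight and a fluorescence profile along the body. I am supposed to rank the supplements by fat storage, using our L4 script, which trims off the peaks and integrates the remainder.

Trimming makes sense for L4s, whose brightest signal comes from gut granules. In daf-2 dauers this young, though, the bright structures are chiefly lipid droplets, and changing the detector doesn't change that. I would be cutting away fat signal.

I'll request daf-2; glo-4 dauers, which lack gut granules, alongside daf-2 controls, matching age, labelling and gain, and inspect some by microscope. If the peaks and spheres survive, I'll integrate untrimmed profiles. If they go, I'll rank the supplements using fixed staining instead.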